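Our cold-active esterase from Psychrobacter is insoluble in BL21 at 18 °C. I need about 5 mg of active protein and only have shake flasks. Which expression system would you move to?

I'd move to ArcticExpress (DE3), which supplies cold-adapted chaperonins and will take your existing T7 plasmid. Grow at 30 °C to an OD600 of about 0.6, cool to 10 to 12 °C, and induce with 0.1 to 0.5 mM IPTG for 24 to 48 hours. Test 50 mL first, then budget on 2 to 4 litres in baffled flasks.

Before that, run the sequence through SignalP. An overlooked signal peptide or lipoprotein anchor can make an esterase insoluble in any strain, and removing it may solve the problem.

The alternatives, in the order I'd try them, are these:

- An N-terminal MBP fusion is the best next step if the protein stays insoluble, and is worth cloning in parallel. Check that it remains soluble after cleavage.
- pCold TF at 15 °C suits you if you'd rather keep BL21 and can tolerate a large tag.
- SHuffle or secretion from Pichia is better if you expect disulfide bonds.
- Refolding from 8 M urea by dilution at 4 °C is a reasonable fallback with plentiful inclusion bodies.

Judge the trials by soluble activity on p-nitrophenyl butyrate against an empty-vector lysate. Purify cold and leave out PMSF, which can inactivate serine esterases. The Cpn60 chaperonin often copurifies near 60 kDa, and a column wash with 5 mM ATP, magnesium and KCl helps remove it.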